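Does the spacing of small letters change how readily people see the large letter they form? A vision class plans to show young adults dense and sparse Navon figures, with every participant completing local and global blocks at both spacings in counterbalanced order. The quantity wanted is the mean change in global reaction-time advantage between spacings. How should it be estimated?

Begin with one person's bias in one condition, defined as median correct local reaction time minus median correct global reaction time. Write it as

B = m + T + E,

where m is the condition mean, T is the person's lasting departure from that mean, and E collects everything else, including trial noise.

If E is independent between visits, the correlation between scores a week apart is

r = Var(T) / [Var(T) + Var(E)].

For blocked Navon reaction-time bias in young adults, this is only about 0.4, despite fair agreement between odd and even trials. That matters whenever T is the target, as in a correlation with personality, and it is why trait scores should be selected on retest.

Here the target is a difference between two values of m. Subtracting within a person gives

D = B(dense) − B(sparse) = m(dense) − m(sparse) + E(dense) − E(sparse).

T has cancelled, along with anything else common to both conditions that day. Counterbalancing spreads practice and fatigue equally over the spacings. Individual differences in the response to spacing remain in E, where they add scatter around the average effect. The expected value of D is therefore the difference the class wants, whether or not people keep their rank across weeks.

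The procedure follows directly.

1. Compute B at each spacing for each of the n participants.
2. Subtract sparse from dense to obtain each D.
3. Calculate the mean of D and its standard deviation, s.
4. Form the 95% interval as mean(D) ± t × s/√n, using the critical t for n − 1 degrees of freedom.

Measurement noise is already included in s, so no reliability correction is needed. The class should keep the Navon task and run the usual paired comparison.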